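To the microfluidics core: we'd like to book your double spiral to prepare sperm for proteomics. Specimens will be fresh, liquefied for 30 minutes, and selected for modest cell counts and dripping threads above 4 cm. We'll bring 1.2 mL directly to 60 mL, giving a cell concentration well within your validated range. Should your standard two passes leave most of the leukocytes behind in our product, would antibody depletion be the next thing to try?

Overloading would be the first suspect for many users, but your cell concentration rules it out.

Giving up after two passes would assume that every repeat of a step works equally well. When a process alters the fluid passing through it, early performance can be a poor guide to what follows.

Here, the viscous semen probably contributes gel that displaces large cells from the inner wall, and recirculation appears to clear it gradually. Extrapolating from a first-pass carryover near 85% would predict that half the leukocytes remain after four passes. That is far too pessimistic, and you might buy antibodies you don't need.

In specimens like yours, even diluted 50-fold, leukocyte-sized particles initially exit with normally focused sperm. Those opening two passes may do little except condition the fluid, whereas four can leave only a couple of percent. We would therefore try two more at the same flow rate, always recirculating the outer output and discarding the inner. You would finish with just under 4 mL, so we'll use a setup with less dead volume than that. Please supply a spare aliquot for spiking with fluorescent 10-µm beads. We'll count beads, leukocytes and sperm at each pass and watch for the beads to move back inward, turning to further dilution or prewashing if they don't.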